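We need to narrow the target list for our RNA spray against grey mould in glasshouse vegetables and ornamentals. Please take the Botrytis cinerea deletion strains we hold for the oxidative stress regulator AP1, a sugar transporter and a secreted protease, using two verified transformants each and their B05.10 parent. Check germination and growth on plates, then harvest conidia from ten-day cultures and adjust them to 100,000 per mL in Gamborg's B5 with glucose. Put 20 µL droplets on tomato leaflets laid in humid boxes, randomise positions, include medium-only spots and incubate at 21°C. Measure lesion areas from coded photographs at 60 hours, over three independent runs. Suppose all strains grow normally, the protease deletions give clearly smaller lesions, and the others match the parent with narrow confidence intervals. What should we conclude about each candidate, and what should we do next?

The protease result would be the easiest for me to trust. Smaller lesions could come from a generally weak strain, but germination and growth are normal. A stray mutation is unlikely to recur in two independent transformants, and randomised positions and coded photographs make leaf variation or scoring bias poor explanations. I would conclude that the protease contributes to disease on tomato leaflets, although a spray gives only partial silencing and may achieve much less than a deletion.

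The other two results need more care. Narrow intervals rule out a large effect hidden by noise, but I would see the same match to the parent if the assay removed the need for the gene. Each droplet delivers 2,000 conidia with glucose and nutrients onto a detached leaf in saturated air. That could spare the fungus from scavenging scarce sugar, or let it overwhelm defences that would stop a few spores. More repeats would not separate that from true dispensability.

The host matters too. We want to protect vegetables and ornamentals, and Botrytis can depend on different genes in different plants and tissues. Petals and fruit offer different sugars and defences from tomato leaves. AP1 and the transporter may well be dispensable everywhere, and I suspect they will remain weaker targets, but I have tested only one setting. The protease's importance could equally be confined to tomato.

I would therefore advance the protease to dsRNA testing and record the other two as dispensable on tomato leaflets under these conditions. Before dropping them, I would run the existing strains on one other priority vegetable and on petals of our main ornamental, using the leanest inoculum that still lets B05.10 infect reliably. Any candidate that again matches the parent comes off the list.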